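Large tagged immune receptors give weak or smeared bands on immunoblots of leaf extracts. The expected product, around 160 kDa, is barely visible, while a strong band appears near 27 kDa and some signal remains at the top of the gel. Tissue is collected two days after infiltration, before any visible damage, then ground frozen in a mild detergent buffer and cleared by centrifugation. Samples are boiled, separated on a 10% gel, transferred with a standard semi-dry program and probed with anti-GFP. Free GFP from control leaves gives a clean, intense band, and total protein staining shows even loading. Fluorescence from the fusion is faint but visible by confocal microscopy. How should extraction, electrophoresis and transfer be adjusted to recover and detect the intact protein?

The likeliest problems are cleavage during extraction and aggregation on boiling, compounded by poor transfer. The 27 kDa band is probably released GFP, and its efficient transfer says little about a 160 kDa protein.

Grind frozen tissue and immediately add three volumes of 2x SDS sample buffer containing 100 mM fresh DTT and protease inhibitors. Heat at 70 C for 10 minutes, then centrifuge and load fresh. If signal still sticks at the top, include 6 to 8 M urea and warm only to 37 C.

Run a 6 to 7.5% gel, or a 4 to 15% gradient to retain the GFP band. Wet transfer to PVDF overnight at 30 V and 4 C in Tris-glycine with 10% methanol and 0.02 to 0.05% SDS. Stain the gel afterward to see whether large proteins stayed behind.

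To locate the loss, split one powder between direct SDS extraction and your current buffer, run the pellet too, and compare boiling with 70 C. Signal in the pellet means you have been discarding the receptor. Free GFP that persists after direct denaturation suggests cleavage in the leaf, so the fluorescence may not represent intact protein.

If the band remains weak, add P19, compare harvests at 24, 36 and 48 hours, or enrich on anti-GFP beads. For persistent cleavage, change the linker or use FLAG or HA.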